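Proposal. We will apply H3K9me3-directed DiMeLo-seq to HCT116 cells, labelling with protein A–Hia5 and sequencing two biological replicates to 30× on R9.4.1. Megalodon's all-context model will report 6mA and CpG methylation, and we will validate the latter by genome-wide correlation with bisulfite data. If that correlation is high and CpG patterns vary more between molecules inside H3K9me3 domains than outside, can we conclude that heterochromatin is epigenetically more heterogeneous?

Review. The measurement is validated over everything, but interpreted in a subset where an added label alters its signal. A classifier can fail locally under those circumstances, probably because the altered signals are new to it, while the unaffected majority keeps overall agreement high.

Here the subset is the H3K9me3 domains, where 6mA will concentrate. This model calls CpGs much less accurately on adenine-methylated reads, so miscalls could pass for differences between molecules. Both replicates would share the problem, and it is not known whether average methylation would be pushed up or down. The proposed result would therefore not establish greater heterogeneity, even with an excellent genome-wide correlation.

Please assign CpG calling to Nanopolish or nanoHiMe. Their hidden Markov models remain accurate on these reads, whether or not 6mA is explicitly represented. Require a log-likelihood ratio of at least 1.5 for methylated calls and at most −1.5 for unmethylated calls, and exclude the others. Report bisulfite correlations and mean signed differences separately inside and outside the domains. Call 6mA independently in windows of around 50 bp, preferably with nanoHiMe, and combine the outputs by read and position before comparing variation between molecules.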